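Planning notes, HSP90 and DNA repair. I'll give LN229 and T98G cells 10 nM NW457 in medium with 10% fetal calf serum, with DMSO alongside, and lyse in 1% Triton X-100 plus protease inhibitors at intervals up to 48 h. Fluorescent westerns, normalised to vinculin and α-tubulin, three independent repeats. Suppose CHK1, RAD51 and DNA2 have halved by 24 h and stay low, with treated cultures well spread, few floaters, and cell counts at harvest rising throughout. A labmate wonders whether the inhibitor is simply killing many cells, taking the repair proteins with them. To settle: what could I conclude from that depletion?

Your labmate's idea is reasonable, since dying cells degrade proteins and caspases can cleave CHK1 and RAD51. But consider how much death it would take. Cells that detach or disintegrate take their vinculin and tubulin with them, so their loss would not lower your normalised signal. To halve the ratios, roughly half the harvested material would have to come from dying cells that had lost the repair proteins while keeping both loading controls. Well-spread cultures with few floaters and rising counts through 48 h do not fit that. A little apoptosis could be present, but it would explain only a small part of the drop.

A more plausible contributor is a change in cell cycle distribution. CHK1 and RAD51 are more abundant in S and G2, so accumulation in G1 could lower their average levels without any death. Rising counts exclude a complete arrest, though not slower cycling. This affects how the depletion comes about, rather than whether it is real. CHK1 is an established HSP90 client, so destabilisation is a natural explanation for at least that protein, while the others could also fall through reduced expression. An EdU and DNA-content profile would help if you want to make a mechanistic claim.

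You can conclude that 10 nM NW457 produces a sustained, roughly twofold reduction of CHK1, RAD51 and DNA2 in the lysates of largely viable, still proliferating LN229 and T98G cells, and that mass killing does not account for it. This is consistent with HSP90 inhibition reducing the supply of repair proteins at a dose the cells tolerate over 48 h. It does not by itself show that all three are direct clients or that repair is impaired. For the latter, the next step would be RAD51 foci, γH2AX resolution or clonogenic survival after irradiation.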